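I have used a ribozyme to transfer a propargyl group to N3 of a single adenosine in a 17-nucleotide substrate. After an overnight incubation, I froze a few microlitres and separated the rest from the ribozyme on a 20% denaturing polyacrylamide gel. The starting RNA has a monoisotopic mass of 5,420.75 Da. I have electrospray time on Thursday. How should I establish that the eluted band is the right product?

Look for 5,448.78 Da in the eluted band, a gain of 28.03. Simply adding propargyl gives 5,458.77 (+38.02), which describes the fresh reaction. The N3-alkylated ring takes up water and opens to a formamide at 5,476.78 (+56.03), then sheds its formyl group. After denaturing gel purification, conversion to this aminoimidazole appears essentially complete. N3-methyl and N3-allyl adducts, by contrast, remain mixtures.

On Thursday, desalt and measure the starting RNA, your frozen aliquot and the band, searching each for all three product masses. The pathway is inferred and its timing is unsettled, so the best evidence is a 10 Da fall between your own crude and purified samples. Do not assign +28 to two methyl groups, formylation or a broken alkyne.

Next, react a little product with biotin azide under copper catalysis. It should still click and shift on a gel.

If doubt remains, digest it to nucleosides and extract m/z 296.13, 324.13 and 306.12 in positive mode, expecting the first. The product is easy to overlook at 260 nm, where it seems to absorb poorly and may hide under guanosine.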